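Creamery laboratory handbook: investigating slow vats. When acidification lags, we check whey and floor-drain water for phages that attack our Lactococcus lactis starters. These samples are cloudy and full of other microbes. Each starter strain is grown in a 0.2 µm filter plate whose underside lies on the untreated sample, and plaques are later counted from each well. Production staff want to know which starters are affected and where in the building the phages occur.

These plaque counts arise when phages cross the membrane, multiply on the starter and are recovered from the well. A low count can therefore reflect the well's condition. Loosely lidded wells lose liquid even in contact with the sample, so broth gives less phage and soft agar may give none. Step 4 is the essential safeguard.

1. Detach the underdrain so that the membranes can meet the sample.
2. Add starters in medium with 1 mM CaCl2, since many phages need calcium. Aim for 10^5 CFU/mL with quick growers, and seed sluggish strains more densely.
3. Prepare broth and 0.5% agar wells for each strain, because agar boosts certain phages only.
4. Apply adhesive PCR film, working it onto every rim while protecting the membranes from pressure. Allow no openings, as phages arrive without wicking and enrichment does not require vents. Breathable film would permit evaporation and drainage, so it needs validation before use.
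5. Lower the plate onto the sample in a covered tray, and bind the seam with Parafilm to retain moisture.
6. Incubate with gentle shaking under conditions the starter favours, such as 30 °C overnight, because phages multiply in growing cells.
7. Loosen each agar well with 100 µL of phage buffer. Pipette the enrichments into an unused filter plate, underdrain in place, and centrifuge over a collection plate for 10 minutes at 2,000 × g to remove cells. Plate the filtrates for plaques.
8. Compare harvested and loaded volumes, discounting added buffer. Rerun depleted wells with a sound seal, since their negatives cannot clear a starter.

Support for film over lids comes from a coliphage, so verify the arrangement before routine dairy use. Spike a reservoir with a known lactococcal phage to 10^6 PFU/mL and calculate recovery = well titre / reservoir titre. Values near one in uninoculated wells confirm passage, and much higher values with starter confirm amplification. Repeat this check if sealed growth is weak or shaking is omitted.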